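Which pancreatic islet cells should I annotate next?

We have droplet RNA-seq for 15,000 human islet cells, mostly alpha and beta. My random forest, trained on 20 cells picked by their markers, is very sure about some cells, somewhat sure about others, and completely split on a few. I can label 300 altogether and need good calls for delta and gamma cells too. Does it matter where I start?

Split predictions arise when a droplet captures two cells, but also when a real cell belongs to a poorly learned type or lies near a boundary. Uncertainty alone cannot tell these apart.

People therefore sometimes settle for cells near the 75th percentile of uncertainty. Avoid that, because once doublets are filtered it tends to lose even to random sampling. It may be that you skip the instructive cells and sacrifice variety too, although the cause hasn't been tested.

Use a dedicated doublet filter, then fit your forest on about 20 principal components. Score unlabeled cells by entropy, H = −Σ p log₂ p, where p runs over the predicted type probabilities. Annotate the ten highest scorers, refit, and continue to 300. If a candidate shows full alpha and beta programs together, inspect it and drop that cell if it looks artificial.

Check that delta and gamma cells actually get labeled, since a missing type can be confidently mistaken for its neighbor. All this assumes reasonably clean data and dependable labels.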